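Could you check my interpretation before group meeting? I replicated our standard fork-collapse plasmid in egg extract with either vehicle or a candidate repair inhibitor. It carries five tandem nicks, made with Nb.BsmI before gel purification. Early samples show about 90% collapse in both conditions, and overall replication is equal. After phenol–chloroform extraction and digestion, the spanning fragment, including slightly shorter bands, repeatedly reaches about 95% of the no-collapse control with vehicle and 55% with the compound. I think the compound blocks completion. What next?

Your reading is sound. Tandem nicks risk a false negative when they are made by Cas9 nickase, which probably stays on the DNA and obstructs repair. Yours were made with Nb.BsmI and then purified, so that concern does not apply. Keep all five sites.

With 90% collapse, intact daughters alone should give 1 − 0.9/2 = 0.55. The compound leaves you at that floor, while vehicle allows nearly full recovery. Report that it prevents detectable completion, then run a dose series on the same substrate, measuring collapse at each dose.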